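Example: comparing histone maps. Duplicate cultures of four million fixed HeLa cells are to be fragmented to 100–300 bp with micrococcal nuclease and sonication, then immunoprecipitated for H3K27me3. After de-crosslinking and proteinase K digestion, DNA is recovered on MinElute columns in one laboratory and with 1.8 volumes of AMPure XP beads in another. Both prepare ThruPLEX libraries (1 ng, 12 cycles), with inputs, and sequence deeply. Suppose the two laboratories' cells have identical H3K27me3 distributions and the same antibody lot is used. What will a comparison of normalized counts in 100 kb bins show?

The two clean-ups have slightly different lower size limits. MinElute retains DNA down to about 70 bp, while recovery with 1.8 volumes of AMPure XP falls away below roughly 100 bp. To change the map, that difference would have to remove a substantial class of fragments concentrated in particular genomic regions.

Here, the fragments are 100–300 bp, and H3K27me3 capture selects nucleosomal DNA, mostly about 150 bp or longer. Both methods recover this well, with little sequence preference. Any difference in total recovery is evened out by using 1 ng per library and normalizing the counts, and each 100 kb bin averages over roughly 500 nucleosomes.

The two laboratories' profiles will therefore agree closely. Bin counts will lie along the diagonal, with a high correlation approaching that between duplicates within either laboratory. The same broad H3K27me3 domains and depleted regions will appear in both, with ordinary immunoprecipitation and sampling scatter most visible in low-count bins.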